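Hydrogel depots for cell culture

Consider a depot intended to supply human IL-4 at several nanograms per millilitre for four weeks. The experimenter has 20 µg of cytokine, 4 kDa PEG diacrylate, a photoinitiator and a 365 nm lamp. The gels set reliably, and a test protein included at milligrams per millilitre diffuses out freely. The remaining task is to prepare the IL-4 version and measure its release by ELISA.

Radical polymerisation can eliminate nearly all detectable release of a dilute cytokine while barely affecting a concentrated protein. The likely, unproven, explanation is that radicals consume a limited quantity of protein.

Gels are therefore cured empty, using 10% PEGDA, 0.5% Irgacure 2959 and 5% potassium 3-sulfopropyl acrylate. This anionic comonomer retains cationic IL-4, prolonging delivery for weeks in vitro. After five days of washing, followed by sterilisation and rinsing, each gel spends a day at 37 °C in five cast volumes of IL-4, initially 2 µg/mL. Pilots must use the intended protein at its intended concentration.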